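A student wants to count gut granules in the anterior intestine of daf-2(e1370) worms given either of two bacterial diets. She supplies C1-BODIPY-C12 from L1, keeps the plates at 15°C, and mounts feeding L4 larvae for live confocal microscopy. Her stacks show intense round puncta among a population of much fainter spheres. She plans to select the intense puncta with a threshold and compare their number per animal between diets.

Images like these arise when a worm swallows the fluorescent fatty acid with its food and the label accumulates in intestinal compartments. Which compartment dominates depends on developmental stage. In late non-dauer larvae, gut granules are bright and lipid droplets are faint. In newly formed daf-2 dauers, the bright structures are mostly droplets, so a brightness threshold would count the wrong organelle. That assignment is tested by seeing whether the pattern survives in stage-matched animals lacking gut granules, such as glo-4 mutants.

These worms carry daf-2, but they grew at 15°C and are feeding L4 larvae. The conventional reading therefore applies, and the student can proceed as planned.

1. Select animals at the same point in L4 by vulval shape, since diet can alter the speed of development.
2. Use stacks acquired with the same laser power, gain and section spacing, without saturated puncta.
3. Outline the same region in every animal, such as the first two intestinal rings, with the diet labels hidden.
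4. Subtract background by one procedure throughout. Worms grown without dye show how much signal is autofluorescence.
5. Choose a threshold that separates intense puncta from faint spheres, inspect it on images from both diets, and then hold it fixed.
6. Split touching objects and count in three dimensions, so that a granule spanning several sections is counted once.
7. Record one count per worm and compare the diets across independently grown cultures.

The report should describe the objects as C1-BODIPY-C12-labelled gut granules in live L4 larvae and give the growth temperature and feeding schedule. The counts answer her question about granule number, but they should not be presented as a measure of stored fat.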